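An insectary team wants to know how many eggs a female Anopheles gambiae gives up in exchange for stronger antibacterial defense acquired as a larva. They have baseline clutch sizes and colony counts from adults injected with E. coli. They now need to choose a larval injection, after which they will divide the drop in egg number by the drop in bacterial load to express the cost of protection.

Each adult colony count reflects the challenge dose, plus bacterial growth, minus killing. Larval treatment improves killing only if its influence survives metamorphosis. Define protection as P = 1 − treated load ÷ broth-injected load, so that cost equals eggs lost ÷ P.

Heat-killed E. coli looks like the cleanest treatment, but it tends to leave P near zero, making the ratio meaningless. Live cells should give females a P somewhat above one half.

Therefore inject early fourth instars with about 34,000 live, tetracycline-sensitive cells in 69 nL, verified by plating. Rear untreated, broth, heat-killed and undegradable microsphere groups alongside them. Challenge adults on day five with resistant E. coli, and plate each on tetracycline a day later. Use at least ten females per group in each of three trials. Measure eggs, residual bacteria and hemocytes in unchallenged sisters.

Beads also protect, suggesting that a stimulus must persist but need not live. That idea is unproven, so check whether your beads outperform killed cells. Their effect on eggs also helps distinguish the cost of stimulation from that of continuing infection.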